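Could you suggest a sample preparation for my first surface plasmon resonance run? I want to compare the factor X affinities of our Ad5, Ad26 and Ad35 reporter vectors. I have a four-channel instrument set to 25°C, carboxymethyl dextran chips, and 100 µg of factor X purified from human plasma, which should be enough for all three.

Your whole comparison rests on one tube from a biological source. Such material brings along things that its stated concentration doesn't count, and their effects get assigned to the samples. Virologists meet this when a strain seems feeble from one stock but grows well from another, probably because the first holds defective particles that titration overlooks.

Your tube may hold a little active factor Xa. Practical experience, though thinly documented, is that this disturbs measurements on some adenovirus types and not others. I can't tell you which of yours, or in which direction, so an apparent affinity difference could be false despite the common stock.

Inactivate the Xa in the whole supply with the covalent inhibitor GGACK, at 125 µM for 30 minutes on ice. Then dialyze protein and vectors separately at 4°C into HEPES-buffered saline, pH 7.4, with 1 mM CaCl₂ and 0.5 mM MgCl₂, and remeasure the protein before diluting it.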